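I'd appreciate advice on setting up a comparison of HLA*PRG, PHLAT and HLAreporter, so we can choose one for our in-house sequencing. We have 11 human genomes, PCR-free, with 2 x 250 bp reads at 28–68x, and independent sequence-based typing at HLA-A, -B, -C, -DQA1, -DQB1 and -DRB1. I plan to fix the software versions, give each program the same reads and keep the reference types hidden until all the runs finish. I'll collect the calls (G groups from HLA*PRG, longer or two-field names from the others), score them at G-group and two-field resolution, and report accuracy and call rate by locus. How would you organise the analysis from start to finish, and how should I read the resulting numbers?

The first thing I'd examine is whether the scoring treats the outputs equally. A G group can contain several two-field alleles, so accepting any member favours HLA*PRG, while demanding a unique name penalises it. This could matter at two fields, especially at DQA1. Your G-group comparison largely removes the problem, provided every output and the reference pass through one conversion table. Since the same reads go to every program, large remaining gaps are unlikely to be notation.

Fixing software versions also leaves each program with its own allele database, and a program cannot call an allele it lacks. Most alleles in eleven people will be common and long catalogued, so I'd expect few such cases, but check your reference types against each database after unblinding.

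Your plan is sound, with G groups as the primary endpoint. Before running, freeze the conversion table and rules for missing and ambiguous calls, including two-field names spanning several G groups. Then score unordered allele pairs, counting homozygotes twice, and distinguish unique matches, compatible but ambiguous calls, errors and no-calls. Score two-field accuracy only where the reference resolves it, and inspect the reads behind disagreements.

Report call rate, accuracy among calls, and correct calls out of all 132 alleles, since abstaining can flatter accuracy. Each locus has only 22 alleles, so one error costs 4.5 percentage points. Treat a gap of two or three alleles overall as a tie, settled by runtime and maintenance. A larger lead across several people justifies choosing that program for sequencing like this.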